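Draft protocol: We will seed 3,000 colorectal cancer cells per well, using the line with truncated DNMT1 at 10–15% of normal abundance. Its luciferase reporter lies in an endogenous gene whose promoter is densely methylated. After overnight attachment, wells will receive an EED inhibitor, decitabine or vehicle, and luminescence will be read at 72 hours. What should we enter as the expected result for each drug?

Comments: The forecast depends on a mutant characterized for only one of the things it does. Because activities overlap within a protein, a lesion seldom respects the boundary we have in mind. A mutation used to stop the viral protein Rev from self-associating also disturbs its nuclear localization, so the resulting failure of RNA export gets blamed on the wrong defect.

DNMT1 both maintains methylation and helps recruit repressors, including EED's partner EZH2. Your version probably manages the first better than the second. Going by methylation alone, you would expect nothing from the EED inhibitor and might reject a good plate when those wells lit up.

This promoter is methylated but already poised for expression, so revise as follows.

1. For EED inhibition, enter roughly tenfold induction or more, with methylation unchanged. The exact size depends on the locus.
2. For decitabine, enter stronger induction, possibly a hundredfold or more, with demethylation.
3. Run both dose series in parental cells too, expecting much weaker responses, and divide by each line's own vehicle signal.
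4. Reserve matching wells for bisulfite sequencing, and report expression and methylation separately.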